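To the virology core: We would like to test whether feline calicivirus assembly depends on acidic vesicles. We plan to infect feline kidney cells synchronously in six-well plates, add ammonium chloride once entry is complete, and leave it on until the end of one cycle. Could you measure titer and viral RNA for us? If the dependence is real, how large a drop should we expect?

Thanks for the outline. Your treatment begins well ahead of the event that you care about, and an intervention often does most when it is new. Psychologists see this with film clips used to set a mood: repeated clips keep moving mood ratings, but their influence on people's choices shrinks, and nobody knows why.

Your assembling virus is in the position of those later choices, so I suspect that this design could understate the dependence. You might see no drop at all. In one picornavirus, yield is normal with ammonium chloride present throughout, yet the same dose introduced during exponential growth sharply reduces titer, RNA and capsids. The explanation is open, and I can't give you a figure for a calicivirus.

An unchanged yield would therefore not clear acidification of a role. Let us first locate your exponential rise. Then please prepare separate wells with drug started after entry, just before the rise, halfway up, at the top and on the plateau, each with a matched medium change control. Harvest them together. If continuous treatment is hiding sensitivity, a later start should inhibit more strongly.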